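When two properties feed one number, a difference in either can be credited to the wrong one.

Ecologists meet this in land cover scores merged from several maps. A low forest score can mean few trees or disagreement among the maps, so a species living in badly mapped country appears to shun forest and nearly everything else.

Radiologists meet it in an MRI index of water movement beside brain vessels. Nerve fibres crossing in the measured direction raise the index too, so a difference in wiring can pass for a difference in fluid transport.

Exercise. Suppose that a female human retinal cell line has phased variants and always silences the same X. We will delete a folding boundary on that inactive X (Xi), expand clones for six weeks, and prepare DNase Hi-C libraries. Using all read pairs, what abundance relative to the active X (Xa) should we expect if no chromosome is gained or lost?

Solution. The compared objects differ in organisation, and a count sensitive to organisation will misreport their amounts. Folding corresponds to map disagreement or crossing fibres, and copy number to forest or fluid movement.

In mouse fibroblasts, within-chromosome pairs inflate Xi/Xa by roughly a tenth to a fifth, probably through folding. Suspect a value above 1 here too, falsely suggesting extra Xi copies, although the human bias needs checking.

Base the estimate on between-chromosome pairs alone, omitting X-to-X pairs and assigning each end by its own variants. Normalize to the allelic ratio of balanced autosomes. Do not rely on the unedited parent, whose inflation may be smaller. Repeat with within-chromosome pairs, and compare both estimates with genomic DNA. A contact artifact should appear only in the within-chromosome estimate.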